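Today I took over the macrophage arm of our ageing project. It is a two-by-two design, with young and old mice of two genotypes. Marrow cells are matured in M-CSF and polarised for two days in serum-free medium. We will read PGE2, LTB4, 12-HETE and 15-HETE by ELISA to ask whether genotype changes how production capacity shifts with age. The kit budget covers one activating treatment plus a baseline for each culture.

An interaction will be hard to find if all four groups sit at the bottom of the standard curves. That could happen with a quarter of an hour in 2.5 µM A23187, which can be a poor activator of marrow-derived mouse macrophages. The shortfall arises in the cells, so it matters for a plate reader as much as for a mass spectrometer.

My better bet for COX and all three LOX branches is sterile-filtered Staphylococcus aureus-conditioned medium. I will source one lot and apply it at 1% v/v in PBS with 1 mM calcium chloride, harvesting supernatants after 3 hours at 37 °C. Baseline wells will get the same dilution of uninoculated broth. The groups must also be sex-matched, or the severalfold higher output possible in female cells could swamp an age effect.

The advantage is not seen everywhere, so I want a pilot before using the old mice. Each analyte, corrected for protein, should rise clearly over baseline while the cells stay viable. Diluted stimulus alone will reveal kit interference. If the response disappoints, I will test other doses and incubation times.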